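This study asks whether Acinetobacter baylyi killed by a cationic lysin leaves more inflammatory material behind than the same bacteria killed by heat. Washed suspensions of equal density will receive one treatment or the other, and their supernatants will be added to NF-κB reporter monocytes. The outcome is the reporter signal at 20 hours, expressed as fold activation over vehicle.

The primary analysis will use unfiltered supernatants, because lysin may bind inflammatory material into aggregates that a sterilizing membrane removes, making the treatment look falsely inert. Samples will qualify only if 100 µL, plated with residual lysin neutralized, yields no colonies after at least overnight incubation. Otherwise, treatment will be strengthened. Since evidence for this loss is limited and its mechanism unproven, matched 0.22 µm filtrates will serve as a secondary comparison. For unfiltered responses clearly above baseline and within the linear range, we will report the loss as (unfiltered fold − filtered fold) / (unfiltered fold − 1).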